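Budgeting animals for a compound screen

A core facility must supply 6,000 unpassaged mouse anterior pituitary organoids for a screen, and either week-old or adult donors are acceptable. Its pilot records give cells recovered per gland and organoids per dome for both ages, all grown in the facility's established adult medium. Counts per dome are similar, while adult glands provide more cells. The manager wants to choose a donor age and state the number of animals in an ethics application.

These records would overstate the number of pups required, since heavily supplemented adult medium restrains neonatal organoid formation. First repeat the pilot, dividing three preparations per age between established medium and its base containing only RSPO1, EGF, SB202190 and cholera toxin at unchanged doses. Neonatal yield may rise tenfold or more with adult yield steady, potentially reversing the choice. Evidence is limited, so budget from the new counts. For each age and medium, animals needed = 6,000 ÷ (cells per gland × organoids per cell seeded). Produce the organoids in the medium used for the chosen estimate.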